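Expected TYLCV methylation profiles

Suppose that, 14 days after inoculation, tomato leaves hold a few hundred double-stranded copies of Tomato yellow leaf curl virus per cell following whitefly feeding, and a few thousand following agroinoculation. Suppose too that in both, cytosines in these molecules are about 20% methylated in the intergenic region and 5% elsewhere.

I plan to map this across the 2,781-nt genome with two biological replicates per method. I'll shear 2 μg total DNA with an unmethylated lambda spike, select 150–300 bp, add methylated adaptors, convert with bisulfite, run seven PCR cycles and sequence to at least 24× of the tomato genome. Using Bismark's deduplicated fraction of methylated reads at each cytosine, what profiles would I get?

Let's work out depth first. At 24× for a diploid host, 300 to 3,000 viral copies per cell give roughly 3,600× to 36,000×. On such a small genome, independent molecules will share coordinates and be discarded as duplicates. Single-end reads have only about 5,600 start and strand combinations, so both libraries would saturate. Paired ends allow roughly 800,000, so losses would be much smaller.

Would that change our fractions? Bismark chooses the retained read without regard to methylation, so we lose depth without systematically shifting the proportion. Even saturated 100-base single-end data leave about 100 reads per cytosine, giving sampling errors of roughly four percentage points at 20% and two at 5%.

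We might also worry about dilution by single-stranded viral DNA. However, we ligate adaptors before conversion, which strongly selects duplex fragments. Incomplete conversion should add under one percentage point in a good run, which lambda will check, and shearing removes the tendency of closed circles to snap back and resist conversion.

We should therefore get essentially matching profiles for both methods, at about 20% across the intergenic region and 5% elsewhere, with some scatter between sites. Deduplicated coverage may understate the tenfold difference in copy number, but the methylation fractions should hold.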